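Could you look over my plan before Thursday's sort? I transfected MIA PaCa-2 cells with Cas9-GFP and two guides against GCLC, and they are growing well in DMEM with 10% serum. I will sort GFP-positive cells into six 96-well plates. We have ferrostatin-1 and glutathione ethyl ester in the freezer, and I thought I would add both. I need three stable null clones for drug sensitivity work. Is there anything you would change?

I would change the medium. GCLC-null pancreatic cancer cells die mainly by apoptosis, without a build-up of lipid peroxides, so ferrostatin-1 is unlikely to be enough, although that is an inference. The ester may leave their glutathione pool empty even at millimolar doses.

1. For 100 mL of medium, freshly dissolve 92 mg of reduced glutathione in water and add it along with 182 µL of 55 mM β-mercaptoethanol. This gives 3 mM and 100 µM. You need the pair, because glutathione by itself sustains a few days of growth but almost no clones.
2. Sort into this medium and retain it through expansion and maintenance. Starting today and refreshing every two to three days are reasonable but untested precautions. Your pool may look well because unedited cells support the knockouts.
3. Keep the small, late colonies, since nulls grow slowly, and confirm them by sequencing and immunoblotting.

Experience differs between labs, so test a confirmed clone. Withdraw the supplements for 96 hours and follow viability and BODIPY C11 oxidation. If peroxides rise and 10 µM vitamin E rescues, add ferroptosis protection.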